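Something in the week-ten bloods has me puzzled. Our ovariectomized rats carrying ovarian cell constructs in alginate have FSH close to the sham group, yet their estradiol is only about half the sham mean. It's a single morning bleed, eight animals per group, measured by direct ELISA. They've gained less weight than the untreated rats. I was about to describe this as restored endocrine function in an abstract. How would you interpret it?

I'd call this partial restoration. The likeliest explanation is that modest estradiol plus inhibin from the graft is enough to suppress FSH. Lower weight gain also supports estrogen activity.

The apparent halving is less certain, because proestrous shams can raise the mean and direct ELISAs are unreliable at rat concentrations. Plot individual values and check that grafted rats clearly exceed untreated ones. If they overlap, reassay after extraction or by LC-MS/MS. Measure LH and inhibin B in spare serum, since high LH with normal FSH would suggest inhibin is masking low estrogen. Next time, stage the shams, and weigh uteri at termination.

With coated, calcium-gelled capsules, estradiol may be falling by now despite normal FSH and LH. This varies between labs, so assay earlier serum and continue weekly. If estradiol alone falls, check explants for calcification and consider strontium crosslinking next time.

For the abstract, try: "At ten weeks, grafted rats had near-sham FSH, estradiol approximately half the sham mean and less weight gain than untreated rats, consistent with partial endocrine restoration."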